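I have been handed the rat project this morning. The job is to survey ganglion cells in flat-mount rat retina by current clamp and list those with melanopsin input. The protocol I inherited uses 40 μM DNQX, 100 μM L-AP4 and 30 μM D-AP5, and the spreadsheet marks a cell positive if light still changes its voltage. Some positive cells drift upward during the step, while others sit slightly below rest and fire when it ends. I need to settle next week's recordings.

I doubt that those two groups belong in one column. Melanopsin should depolarize a cell. Sitting below rest and firing at lights-off sounds like a cell losing dark excitation and then regaining it.

In mouse flat mounts, this same mixture can leave the OFF pathway partly running. The suspected route is through GluK1-containing kainate receptors on OFF bipolar cells, and the selective antagonist ACET largely removes the remnant. My most important change is therefore to add 1 μM ACET before marking anything positive.

I cannot assume that rats behave identically. Even in mice, the evidence covers one cell type and the picture across labs is mixed, so I need my own before-and-after comparison. Borrowing the array would not answer this, because pooled spikes can look unresponsive while membrane voltage still moves.

I will take each cell through drug-free medium, L-AP4 alone, the full inherited mixture, and finally the mixture with ACET. Cells that look purely ON get the same treatment, as L-AP4 may expose hidden OFF input. Every solution gets a series of roughly 15-second steps between 11 and 13.5 log photons/cm²/s. I will also leave some preparations in the old mixture for the same total time, in case the first drugs simply act slowly.

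For analysis, I will follow the bottom of the voltage trace so that spikes do not bias it, average the last five seconds of light, and subtract baseline. Offset firing gets its own column. Shrunken transients will not count as proof of block.

A dip that is fairly constant across intensities and yields to ACET goes down as likely leakage. A positive needs a gradual depolarization that persists in ACET, strengthens with brighter light and fades slowly. The mouse threshold of about 12 log units is my starting guide. I will then use melanopsin staining and tracer fills to help sort intrinsic responses from relayed ones.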